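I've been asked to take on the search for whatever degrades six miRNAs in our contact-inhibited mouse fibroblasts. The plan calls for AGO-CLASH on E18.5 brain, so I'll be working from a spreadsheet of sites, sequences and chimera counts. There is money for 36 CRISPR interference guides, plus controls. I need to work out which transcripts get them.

The natural first move is to sort by count and order from the top. But brain counts won't reliably tell me which conserved, well-paired sites are triggers in fibroblasts. I could spend every guide and miss a real one near the bottom.

So I'll request biotinylated probes to boost my miRNAs' reads, then filter for conserved UTR or noncoding sites with perfect seeds and good 3′ pairing. I'll compute free energy against just the 3′ region and take the three most negative expressed sites per miRNA. At two guides each, that makes 36.

I can't claim this ranking is the best, and counts have worked differently in different labs. I'll add probes for miR-7 and a few other controls, then look up Cyrano and the other known triggers in both rankings. If counts find them, I'll weigh counts too, without cutting rare sites.

Most picks will fail. When both guides lift the miRNA but not its passenger, I'll delete roughly 200 base pairs around the site and measure the miRNA with and without ZSWIM8.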